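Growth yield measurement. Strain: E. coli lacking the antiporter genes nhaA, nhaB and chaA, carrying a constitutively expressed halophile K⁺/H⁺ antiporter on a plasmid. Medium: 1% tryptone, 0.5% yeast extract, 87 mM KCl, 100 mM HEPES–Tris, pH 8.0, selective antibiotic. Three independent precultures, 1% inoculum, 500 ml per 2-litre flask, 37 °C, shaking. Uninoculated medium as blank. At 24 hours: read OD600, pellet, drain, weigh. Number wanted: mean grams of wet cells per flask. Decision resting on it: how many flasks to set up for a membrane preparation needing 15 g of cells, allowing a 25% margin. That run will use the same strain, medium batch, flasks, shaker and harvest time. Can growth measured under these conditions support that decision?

The number wanted is the wet mass one flask delivers, so what matters is whether anything between inoculation and the balance would differ between this trial and the preparation.

Growth comes first. A strain lacking nhaA, nhaB and chaA is sensitive to sodium at alkaline pH, and tryptone and yeast extract bring some sodium even without added NaCl. The plasmid's antiporter may help or burden the cells, and 500 ml in a 2-litre flask may become short of oxygen. Any of these could lower the yield, but the same strain, medium batch, flasks and shaker will impose the same limits on the later run.

By 24 hours, some cells may have lysed, leaving their mass in the supernatant, or lost the plasmid if selection has weakened. The harvest time is also matched, so the effect on mass is already included in the measurement. Three independent precultures will give a rough indication of how much it varies.

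At harvest, the pellet includes trapped medium as well as cells. That would matter for a dry biomass yield, but the requirement here is for wet cells, which are weighed directly. No conversion from OD600 is needed, so changes in cell shape or nonlinearity at high density cannot distort the flask count. Pellets on the order of grams are also far above ordinary weighing error.

That leaves variation between runs. If flasks differed by 10%, for example, the mean of three would have a standard error of about 6%, well inside the margin, and pooling the production flasks would average out much of their individual scatter.

Growth measured this way supports the decision. Proceed as planned, divide 18.75 g by the mean wet mass per flask, and round up.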